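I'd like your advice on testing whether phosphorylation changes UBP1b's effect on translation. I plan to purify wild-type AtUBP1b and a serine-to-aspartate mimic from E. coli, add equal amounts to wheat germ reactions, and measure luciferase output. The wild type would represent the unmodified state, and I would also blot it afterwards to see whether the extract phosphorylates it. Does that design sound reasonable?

Bacterial wild type is usually taken as phosphate-free, but AtUBP1b arrives phosphorylated on serine, threonine and tyrosine, which could blur your comparison. Blot about 5 µg of each preparation with and without lambda phosphatase. Expect only partial clearing, an expectation resting on qualitative blots. Investigate leftover signal by mass spectrometry or Phos-tag gel, and remove the phosphatase before translation. Run protein from the same preparation without extract on every blot, crediting the extract only with an increase. Don't call the wild type unphosphorylated until your checks support it.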